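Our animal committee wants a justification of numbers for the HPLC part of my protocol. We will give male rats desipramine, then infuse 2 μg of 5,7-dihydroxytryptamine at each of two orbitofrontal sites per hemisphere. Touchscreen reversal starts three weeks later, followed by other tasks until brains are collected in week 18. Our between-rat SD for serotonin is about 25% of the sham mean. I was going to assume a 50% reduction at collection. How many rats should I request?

Plan on essentially no reduction at week 18, and request a separate group for verification at week 3. With this kind of infusion, orbitofrontal serotonin falls by around four fifths early on but can regain sham levels by about three months. The raphe neurons mostly survive and probably grow new axons. No sample size can detect a deficit that is gone.

First, write the postoperative week beside every task. Keep reversal early and bring forward anything else essential, since a late negative result could simply mean that serotonin has returned.

Second, give the verification rats exactly the same surgery, include their own shams, and collect them on the day reversal would start. Match anesthesia, feeding and training as closely as you can. If your conclusions require depletion through a later task, add a collection then.

Third, calculate numbers for that early comparison. At 80% power and two-sided alpha 0.05, the number per group is approximately 16 × (SD/difference)² + 1. Your SD and an 80-point deficit give 2.6, rounded up to three. A more cautious 60-point deficit gives four. I would request five lesioned rats and five shams to cover attrition. Justify behavioral numbers separately.

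Fourth, assay noradrenaline, dopamine and neighboring cortex, and test raw concentrations against the shams. Avoid dividing by each rat's medial prefrontal serotonin, which can increase after an orbitofrontal lesion.

Finally, state that the week 18 assay describes recovery and that normal readings will not trigger exclusion. A rat can be impaired during reversal and have normal serotonin months afterward.

Tell the committee that the extra animals validate your procedure, although they cannot prove each touchscreen rat's lesion. These planning values have a narrow basis in males of one strain, so pilot the timing if your conditions differ.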